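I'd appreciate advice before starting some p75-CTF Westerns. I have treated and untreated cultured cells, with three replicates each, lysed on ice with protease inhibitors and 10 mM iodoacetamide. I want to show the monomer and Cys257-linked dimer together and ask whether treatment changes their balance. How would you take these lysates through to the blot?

Use SDS sample buffer with 1% β-mercaptoethanol throughout. Omitting it to protect Cys257 can produce heavy smearing and underestimated monomer, even after iodoacetamide, with aggregation the likely cause. This low dose clears the lane while keeping the transmembrane-linked pair together, but routine 5% buffer may separate it.

As the evidence comes from just one lab, begin by testing spare lysate at 0%, 1% and 5%, leaving gaps between conditions. Probe the intracellular domain for monomer around 25–30 kDa and dimer around 50 kDa. Then heat and time all replicates identically, and report the concentration used.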